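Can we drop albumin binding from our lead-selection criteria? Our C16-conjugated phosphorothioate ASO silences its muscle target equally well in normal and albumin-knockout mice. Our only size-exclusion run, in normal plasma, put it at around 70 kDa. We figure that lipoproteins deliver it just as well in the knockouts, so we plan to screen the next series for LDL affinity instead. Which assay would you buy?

Don't switch screens yet, because you haven't shown that lipoproteins take over. Without albumin, your ASO may stay near 70 kDa on backbone-binding proteins. Histidine-rich glycoprotein is a plausible, though unconfirmed, substitute. Such backup could preserve potency even if albumin normally does the carrying.

Rank albumin, lipoproteins, transferrin and histidine-rich glycoprotein by molar site concentration divided by Kd, separately for each genotype. LDL binds tightly but is scarce. Then fractionate knockout plasma and identify carriers by depletion and add-back, since size alone proves nothing about identity. Choose your screen afterward.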